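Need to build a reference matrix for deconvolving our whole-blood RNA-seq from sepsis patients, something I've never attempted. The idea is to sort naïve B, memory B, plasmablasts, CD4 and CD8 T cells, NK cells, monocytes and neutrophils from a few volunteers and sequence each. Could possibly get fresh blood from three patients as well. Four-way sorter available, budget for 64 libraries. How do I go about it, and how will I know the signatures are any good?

I'd sequence all eight populations from five volunteers and the three patients, since sepsis changes expression enough to mislead a healthy reference.

Sort fresh blood within hours, using red cell lysis because Ficoll loses most neutrophils. Run two four-way sorts, myeloid cells first, keeping CD16-low immature neutrophils and HLA-DR-low monocytes in your gates. Aim for 5,000 to 10,000 cells in lysis buffer, pre-enriching B cells for plasmablasts. Use one low-input kit, matching your cohort's poly(A) or ribodepletion chemistry, and build the matrix in CIBERSORTx.

Test it on computational mixtures from a donor left out of the matrix, then against flow counts from independent sepsis samples, or your cohort's clinical differentials. Save whole-blood RNA from every draw for later validation. It should beat the public LM22 matrix. If B subsets track poorly, merge them.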